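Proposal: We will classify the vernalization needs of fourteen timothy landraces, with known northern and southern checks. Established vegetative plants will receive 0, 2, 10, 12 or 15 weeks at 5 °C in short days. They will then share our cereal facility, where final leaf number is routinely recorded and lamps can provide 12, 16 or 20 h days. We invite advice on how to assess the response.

Review: Any concern that chilling will be too brief is reasonably met by a series reaching 15 weeks.

What troubles me is how easily the facility's routine could become your assay by default. A proxy earns its reputation in particular material. Elsewhere it may barely shift while the underlying process changes greatly, and its silence gets reported as a negative finding.

Leaf number is that proxy here, and it would probably put too many landraces in the unresponsive class. In timothy it frequently remains constant even when cold speeds heading greatly or is necessary for it.

Please specify direct scoring at 15–20 °C in 16 h days. Twelve hours is too short even for chilled plants, while 20 h can let northern types flower without the cold they need at 16 h. Over about 100 days, record heading dates, the fraction heading, and numbers of vegetative, elongating and generative tillers. Reserve "unresponsive" for landraces that head just as quickly and completely unchilled. Confirm that the checks separate, repeat the trial, and give the photoperiod beside every classification.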